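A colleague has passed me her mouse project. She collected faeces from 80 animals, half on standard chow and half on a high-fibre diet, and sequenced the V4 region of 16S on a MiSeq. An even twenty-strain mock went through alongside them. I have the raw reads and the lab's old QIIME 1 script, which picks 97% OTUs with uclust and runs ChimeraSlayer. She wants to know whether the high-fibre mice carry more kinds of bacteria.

I expect that script to give the mock far more than twenty OTUs. I could turn up the abundance cutoff until twenty remain, but all twenty strains are abundant, so their survival says nothing about rare gut bacteria. A harsh filter could cost me about half the faecal richness. The pipeline is the better thing to fix, since uclust can leave hundreds of spurious OTUs, many of them missed chimeras, while UPARSE, mothur and denoisers usually leave far fewer.

1. I'll remove PhiX and other non-16S reads before clustering and chimera checking.

2. I'll discard OTUs with only one or two reads in the entire table.

3. I'll provisionally discard those totalling less than 0.00005 × all reads. With 80 equally deep samples, an OTU unique to one mouse needs 0.4% of that mouse's reads.

4. With diets hidden, I'll count retained OTUs in each mouse and the mock at 0.001%, 0.0025%, 0.005%, 0.01% and 0.02%. I'll keep 0.005% unless it removes credible OTUs abundant in a few mice, in which case I'll lower it.

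5. I'll confirm that the twenty strains are present and compare segments of the extra sequences with their references. Mosaics indicate chimeras, and matches to mouse libraries suggest contamination. If the mock is still several-fold too rich, I'll follow up the contamination and rerun everything with UPARSE.

6. I'll estimate leakage from foreign reads in the mock and be wary of trace detections. No whole-table filter removes spillover from abundant OTUs.

7. I'll rarefy to equal depth and see whether any diet difference persists across the cutoffs.

I must tell her that richness is relative, comparable only under the same primers, platform and processing. The 0.005% figure is a convention, and I can't know how many real taxa it loses. Labs disagree on whether such light filtering is enough, so resequencing the mock and a few faecal replicates on another run would be a useful check.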